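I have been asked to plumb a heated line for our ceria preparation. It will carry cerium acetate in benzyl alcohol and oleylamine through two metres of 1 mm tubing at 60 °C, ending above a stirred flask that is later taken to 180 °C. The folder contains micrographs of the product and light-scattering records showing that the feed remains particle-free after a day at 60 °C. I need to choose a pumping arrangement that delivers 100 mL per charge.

Narrow hot channels clog when oxide forms inside them and accumulates. If the synthesis happened in my tubing, I would add a water stream and let it boil, since steam appears to sweep the reaction droplets through. However, this line only reaches 60 °C, where our feed stays free of particles. The crystals form later, in the flask.

I will therefore use one pump and the precursor alone. At 2 mL/min, a charge takes 50 minutes. I will check the delivery rate with a measuring cylinder and then connect the line.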